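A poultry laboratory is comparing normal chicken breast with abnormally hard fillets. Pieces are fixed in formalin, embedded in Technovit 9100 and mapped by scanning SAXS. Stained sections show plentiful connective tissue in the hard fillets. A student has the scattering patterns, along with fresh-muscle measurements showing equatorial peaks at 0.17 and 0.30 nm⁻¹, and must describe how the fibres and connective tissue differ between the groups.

**1. Where should the student look for the muscle peaks?**

She should start near 0.25 and 0.43 nm⁻¹, roughly the fresh positions divided by 0.7. The lattice can survive this resin with spacings about 30% smaller, which puts it outside native windows. She should refine the starts on summed equatorial sectors, fit two generously bounded Gaussians plus background per pixel, and check for a position ratio near √3. The spacings, d = 2π/q, describe processed tissue.

**2. Will the hard fillets give strong collagen peaks?**

They may give none, because mechanical strength does not predict which peaks survive embedding. She should fit collagen only if summed meridional profiles show orders at q = 2πn/D, with D near 64–67 nm. Missing peaks establish neither missing collagen nor disease.

**3. How can she tell whether this holds for chicken?**

These expectations rest on very little material, all from cattle. She should compare unprocessed, ready-to-embed and embedded pieces of one fillet at her working thickness. Peaks lost only in the last piece implicate embedding.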